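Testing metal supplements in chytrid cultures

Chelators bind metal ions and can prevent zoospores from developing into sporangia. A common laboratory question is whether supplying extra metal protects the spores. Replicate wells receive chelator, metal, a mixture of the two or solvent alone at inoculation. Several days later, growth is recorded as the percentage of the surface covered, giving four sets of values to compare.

Plan on two readings. Make the first when exposure ends, then exchange the liquid throughout the plate for additive-free medium, taking care not to lose spores. Make the second some four days afterwards. Each time, judge the mixture against chelator-only wells that have undergone exactly the same handling.

The first reading alone is insufficient because a metal may prevent death while growth stays blocked, and stalled survivors occupy hardly any space. An early lead indicates growth despite the chelator, whereas a late lead indicates preserved ability to recover. Evidence for the late effect is limited, so test each species.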